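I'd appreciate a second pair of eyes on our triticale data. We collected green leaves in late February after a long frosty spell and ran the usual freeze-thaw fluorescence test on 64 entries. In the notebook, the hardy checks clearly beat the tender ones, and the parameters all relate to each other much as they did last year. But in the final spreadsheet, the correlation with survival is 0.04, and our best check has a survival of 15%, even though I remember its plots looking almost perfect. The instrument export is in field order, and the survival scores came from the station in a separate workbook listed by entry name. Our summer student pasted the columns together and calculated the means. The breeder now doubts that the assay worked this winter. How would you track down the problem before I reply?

My best bet is that the rows were mismatched when the columns were pasted together. One file is in field order and the other is by name, which would produce both a correlation near zero and a healthy check with someone else's survival. The notebook results suggest the assay worked.

Keep an untouched copy of everything, then look up that best check in the station's original workbook. That one value tells you where to start:

- If the station shows high survival, the error is in your spreadsheet. See whether its survival column still runs in the station's order beside names in field order. If the names line up, check whether the means cover the wrong rows or count missing plots as zeros.
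- If the station also shows 15, ask what the column means. It could be percent winterkill, making survival 85%. A reversed scale alone would only flip the correlation's sign, though, so you would still need to check the merge.
- If the station really means 15% survival, ask for the plot sheets, scoring date and any photographs. The plots may have been mislabeled, or they may have died after you last saw them, since leaves can stay green over dead crowns.

Whichever you find, rebuild the table from the raw files. Use the field plan to give each reading a plot number and entry name, watching for skipped or repeated measurements that shift later rows. Calculate entry means, then join survival by name with XLOOKUP set to exact match. Confirm that all 64 entries match, trace five by hand, and plot the result with the checks labeled.

If the correlation stays low after that, see whether survival varied enough to rank entries, and whether snow mould, ice or a March frost caused the losses.

For now, you could tell the breeder: "The assay separated the checks as expected. We suspect an error in combining the files, and I'll send a verified comparison once I've rebuilt it from the originals."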